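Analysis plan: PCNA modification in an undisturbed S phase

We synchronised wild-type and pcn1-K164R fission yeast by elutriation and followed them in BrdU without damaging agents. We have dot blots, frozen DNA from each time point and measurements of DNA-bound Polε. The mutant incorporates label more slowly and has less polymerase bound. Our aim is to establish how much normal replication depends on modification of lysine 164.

The existing data will be reported as showing that K164R impairs replication and is probably hypomorphic. They cannot establish a role for modification, because deleting the ubiquitin ligase Rad18 leaves bulk progression nearly normal, and deleting Rad18 or the SUMO ligase Pli1 does not detectably reduce bound Polε. Laboratories differ in their findings, so we will verify this in our background.

1. We will add rad18Δ, pli1Δ and rad18Δ K164R, scoring S-phase entry and progression separately.
2. A phenotype will count as dependent on PCNA ubiquitylation only if rad18Δ and K164R share it and the double mutant is no worse. Defects confined to K164R will count as allele effects.
3. We will sequence BrdU immunoprecipitates from wild type and rad18Δ. Each 300 bp bin's enrichment over unreplicated input will be divided by its fully replicated value and multiplied by G, the fraction of final dot-blot signal.
4. We will compare cumulative normal fits at G = 0.25, 0.5 and 0.75.

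We expect late regions to lag in rad18Δ, and will seek corroboration in reduced chromatin-bound PCNA and increased S1-sensitive gaps.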